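Every time you divide by a reference, you assume something about how it behaves. If it behaves otherwise, the division can manufacture an effect.

Microbiologists rate a promoter, a genetic switch, against a supposedly steady standard. But the regulator LuxR, together with its inducer, can turn that standard down, for reasons nobody knows. Give both cultures the same treatment, and the test promoter looks stronger than it is.

In protein interaction screens, a pair's light output is divided by the product of two control signals to allow for abundance. Background can grow more slowly than that product, so scarce proteins that never bind get flattering scores. In both cases, the divisor creates the apparent success.

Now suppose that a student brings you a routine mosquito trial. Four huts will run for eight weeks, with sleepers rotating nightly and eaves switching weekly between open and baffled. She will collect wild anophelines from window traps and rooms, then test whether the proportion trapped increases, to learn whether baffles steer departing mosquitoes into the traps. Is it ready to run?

Her trap catch corresponds to the test promoter or the light signal, and her combined collection to the reference. Baffles can shrink that reference, possibly by obstructing entry. Imagine twelve mosquitoes in the trap and twelve in the room. Reduce the room to five, and 50% becomes about 70%. She would announce diversion with the same twelve trapped, and neither rotation nor a small P value would warn her.

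Not every lab sees this, so she must check, and her analysis needs amending first. She can't just substitute a steadier standard, because the room count is itself a result. Have her estimate separate baffled-to-open ratios for trap, room and total counts, with confidence intervals, allowing for hut, sleeper and date. More trapped, with an undiminished total, makes diversion plausible. A flat trap count with an emptier room demonstrates no gain in capture.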